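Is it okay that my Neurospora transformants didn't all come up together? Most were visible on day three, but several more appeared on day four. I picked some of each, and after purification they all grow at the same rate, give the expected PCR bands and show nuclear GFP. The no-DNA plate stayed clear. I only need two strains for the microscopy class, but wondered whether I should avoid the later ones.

Yes, that's fine, and there's no reason to avoid the later ones. A day's spread is normal for Neurospora transformants. Conidia differ in how quickly they recover and germinate, and primary transformants often start with a mixture of transformed and untransformed nuclei, which can delay growth under selection. Colonies embedded deeper in the agar can also take longer to show.

What matters is how they behave after purification, and yours grow equally well, give the right bands and have nuclear GFP. With a clear no-DNA plate as well, you have done enough checking for a microscopy class.

To get them ready, I would do the following:

1. Choose two independent transformants with clear, even nuclear fluorescence and low cytoplasmic background, whichever day they appeared. Use the class microscopes if you can, since they may be less sensitive than yours.
2. Make stocks of both and one spare, on silica gel or as conidia in 25% glycerol at −80 °C.
3. Start fresh slants about a week ahead, then inoculate thin Vogel's minimal plates, with any required supplements, the afternoon before. Growth overnight at about 25 °C should give young hyphae.

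For viewing, cut a block from the colony edge and invert it onto a drop of liquid medium on a coverslip. Give it 15 to 30 minutes to recover so the students can watch nuclei moving in growing hyphae.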